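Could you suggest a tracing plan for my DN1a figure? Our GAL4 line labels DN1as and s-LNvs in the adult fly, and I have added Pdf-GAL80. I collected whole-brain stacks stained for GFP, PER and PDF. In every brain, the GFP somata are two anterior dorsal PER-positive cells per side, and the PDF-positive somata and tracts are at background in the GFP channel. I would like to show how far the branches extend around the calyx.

Assigning every labeled fiber to the intended cells goes wrong when GAL80 leaves another group of the parent driver active, because that group's branches get counted too. Here, your counterstains show that the s-LNvs lack GFP and that the DN1as are labeled alone. Go ahead with ordinary tracing, since there are no other arbors to exclude. Start at the DN1a somata, follow the GFP fibers through consecutive optical sections, and mark their tips relative to the calyx. Present the result as the arbor of the DN1a pair.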